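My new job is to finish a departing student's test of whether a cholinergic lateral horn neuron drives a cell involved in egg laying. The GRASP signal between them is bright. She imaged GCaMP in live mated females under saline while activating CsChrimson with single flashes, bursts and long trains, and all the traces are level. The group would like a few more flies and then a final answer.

More flies in the same saline would not distinguish a dead contact from one whose effect is smothered by inhibition. Either could give level traces under all her protocols. What I need to change is the bath.

I will aim at the dendrites where the GRASP signal sits, treating axons as a separate measurement because a recovered response might be unclear there. Each female first gets carbogenated saline and four red trains, each lasting 5 s, with 10 ms pulses at 40 Hz and 20 s between trains.

Next comes the decisive part: 15 minutes in 150 µM picrotoxin and 50 µM CGP54626, followed by the same trains with the drugs still on. This blocks GABA-A and GABA-B receptors and glutamate-gated chloride channels, none of which should carry a cholinergic input. I will include a 300 µM picrotoxin version in case the lower dose reveals too little. The evidence for these amounts is narrow, so trying both is sensible. There is no point adding tetrodotoxin or excitatory blockers yet.

A disinhibited brain produces transients by itself, and I could easily fool myself. Females lacking the CsChrimson driver will get identical baths, and only activity tied to light onset will count. I will also look for a known target to confirm activation.

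I want about 15 mated females per group, with no virgins mixed in. My baseline F0 will be the mean over 10 s to 0.2 s before each train. I will integrate (F − F0)/F0 from onset to 1 s after offset, referenced to the second before onset, average per female, and run Holm-corrected Mann-Whitney tests.

If only the experimental flies respond, I can report a pathway that works but is suppressed in our preparation, showing the saline data too. I could not claim a direct synapse or control by mating state. If they remain quiet, the question stays open.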